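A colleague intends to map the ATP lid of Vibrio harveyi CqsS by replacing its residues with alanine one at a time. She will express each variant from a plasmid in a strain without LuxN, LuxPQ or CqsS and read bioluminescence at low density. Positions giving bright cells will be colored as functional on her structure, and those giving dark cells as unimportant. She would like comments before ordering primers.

The plan will find dead kinases, provided she confirms that the bright variants are expressed. The dark class is the trouble. K371A, in this very lid, still represses light although its autophosphorylation is visibly weaker on gels, so her map would mislabel it.

She should purify the dark variants, incubate equal amounts with [γ-32P]ATP, and compare their bands with wild type. Before scanning, she should also compare K371A, wild type and inactive N320A in cells at native and reduced expression, then use any condition that separates K371A from wild type.

Is lowering expression sure to reveal the weak mutants? No, that remedy has yet to be demonstrated. It makes sense if leftover activity is driving the full response, which is the likely explanation, but cellular ATP or the membrane could instead be restoring activity. If nothing separates, she should do the labeling at both low and millimolar ATP.

She can order the primers, but should leave dark positions uncolored until they are assayed, and mark the weak ones "impaired in vitro."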